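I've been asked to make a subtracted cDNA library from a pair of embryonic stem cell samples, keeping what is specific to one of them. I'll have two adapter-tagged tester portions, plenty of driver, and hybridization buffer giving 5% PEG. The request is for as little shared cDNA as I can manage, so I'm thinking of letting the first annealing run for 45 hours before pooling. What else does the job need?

I can't change only the time. With this stem cell cDNA, more than about 18 hours followed by a second hybridization still at 5% PEG leaves no amplifiable library, probably because single strands run short. At 15% for the second step, I get a library even after 45 hours, plus over tenfold better enrichment of a transcript the driver lacks. So I'll pool without remelting, add 55% PEG at a quarter of the pool's volume, and anneal for 24 hours more. I'm writing that addition into my protocol now.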